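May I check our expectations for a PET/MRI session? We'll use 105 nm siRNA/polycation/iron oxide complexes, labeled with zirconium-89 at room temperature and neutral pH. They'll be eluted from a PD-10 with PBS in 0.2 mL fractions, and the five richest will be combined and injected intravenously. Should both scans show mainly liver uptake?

People usually fear that heat or acid during labeling will damage the complexes, but your conditions involve neither. I would look instead at the transfer into a different buffer through a porous bed. Even a mild purification can upset particles whose spacing depends on charge, allowing them to cluster.

Yours can leave a PD-10 in PBS with an added micron-sized population, probably owing to resin contact and charge screening. Liver uptake should still be substantial, but trapped clusters could add a PET lung signal that you would mistake for normal nanoparticle behavior.

Put the combined fractions through a sterile 0.22 µm PVDF syringe filter. Expect roughly 80% recovery, and verify beforehand with nonradioactive zirconium that you get one population with a polydispersity index below about 0.3. Dilution and losses together may leave it twentyfold weaker than your stock, so measure its concentration and activity. Calculate the injection from those filtrate values, making sure that a permitted volume carries enough activity for PET and enough iron for MRI.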